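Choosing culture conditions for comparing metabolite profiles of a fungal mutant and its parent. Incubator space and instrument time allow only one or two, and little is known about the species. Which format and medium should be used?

I would use agar plates, with Czapek yeast autolysate agar (CYA) as the first medium and yeast extract sucrose agar (YES) as the second. Both support a broad range of metabolites in many filamentous fungi. Plates also stack compactly and reveal contamination or changes in growth and sporulation. If you can manage only one, I would choose CYA, especially for a regulatory mutant. The richer YES often yields more compounds but can hide a difference: Aspergillus niger needs the regulator LaeA for some metabolites on CYA, yet makes them without it on YES. Your species may differ, so pilot both strains on both media if you can.

Pour equal volumes, inoculate at three points with matched spore suspensions or plugs, and incubate unsealed at 25 °C in the dark. Harvest at 7 days, or 14 for a slow grower. Use at least three independent plates per strain and medium, plus an uninoculated control.

Take five 6 mm plugs from comparable positions on each plate and sonicate them in about 1 mL of ethyl acetate with 1 percent formic acid. Dry the extract, redissolve in methanol and centrifuge. Record colony diameters, because slower growth can masquerade as altered metabolism. Plugs from a second time point can be frozen and analyzed only if needed.

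If the species grows poorly on these media, substitute potato dextrose or malt extract agar. Rice is a good choice when you need enough material to isolate compounds, while shaken liquid culture is better for defined nutrients or matched RNA samples, although pellet formation adds variability. Whichever you choose, keep replicates ahead of extra conditions.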